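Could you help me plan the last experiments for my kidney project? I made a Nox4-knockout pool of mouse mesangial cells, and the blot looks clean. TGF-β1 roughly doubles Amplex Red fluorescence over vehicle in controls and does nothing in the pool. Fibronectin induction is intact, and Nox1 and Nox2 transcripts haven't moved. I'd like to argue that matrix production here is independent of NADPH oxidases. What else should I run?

First find out how much peroxide the pool actually makes. A Nox4 knockout can lose the induced rise while running at a higher baseline, supplied by NOX1. Its transcript need not move, because its activity depends on partners, including the shared subunit p22phox, which can rise.

1. Assay controls and knockouts together after 24 hours with vehicle or 2 ng/mL TGF-β1. Use standards to calculate rate = H₂O₂/(mg protein × hours).
2. Compare the four rates without normalising to each vehicle. This step matters most. If knockout output is low and flat, you have depleted it. If it is high and flat, suspect another source.
3. Profile the remaining NOX and DUOX isoforms, Cyba (p22phox), Noxo1, Noxa1, Rac1 and the NOX2 partners. Confirm changes by immunoblot, and keep every detectable isoform as a candidate.
4. Give the knockout diphenyleneiodonium, starting near 2.5 µM. Read H₂O₂ at 24 hours and fibronectin at 48 hours. Losing both suggests another oxidase, but the drug hits other flavoproteins, so check viability and confirm genetically.
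5. Transfect the pool with siRNA against Nox1 or your best candidate, beside a non-targeting control. Require both H₂O₂ and fibronectin induction to fall. Begin transiently, since stable double knockouts may be hard to obtain.
6. Run single and combined knockdowns in unedited cells and a second line. If only the combination blocks induction, the redundancy is more than an adaptation to editing.

Report redundancy if these tests agree. Meanwhile, say only that losing NOX4 was insufficient to block induction. Consider independence only if fibronectin still responds while output is demonstrably suppressed.

The evidence comes from liver stellate cells and other groups' results are mixed, so use these steps to check it in kidney cells. Whether p22phox causes the extra activity is unsettled. If yours rises, lower it to control levels and remeasure H₂O₂.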